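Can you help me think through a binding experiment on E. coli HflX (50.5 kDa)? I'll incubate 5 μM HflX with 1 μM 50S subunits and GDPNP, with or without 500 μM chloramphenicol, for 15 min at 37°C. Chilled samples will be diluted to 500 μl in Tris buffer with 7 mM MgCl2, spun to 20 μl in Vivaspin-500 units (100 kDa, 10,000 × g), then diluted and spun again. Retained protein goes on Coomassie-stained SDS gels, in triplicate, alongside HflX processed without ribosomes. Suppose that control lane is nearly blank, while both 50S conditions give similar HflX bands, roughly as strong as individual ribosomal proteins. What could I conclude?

The band tells me how much HflX stayed above the membrane, so I first ask what would remain without binding. Two 25-fold concentration steps would ideally leave 1/625 of freely passing protein. Starting from five HflX per subunit, that is under 0.01 per subunit, far below a ribosomal protein band. The nearly blank control shows that free HflX is indeed cleared and doesn't persist as recoverable aggregates.

Could ribosomes clog the membrane and hold back free HflX, which that control would miss? Coomassie responds roughly to mass, and HflX is about three times the size of a typical 50S protein, so equal intensity suggests very roughly 0.3 HflX per subunit or more. Trapping would have to raise carryover some fortyfold above the ideal. For a reaction of, say, 50 μl, there are only about 75 μg of subunits, and if the units drain normally to 20 μl, that much trapping seems unlikely. HflX also runs well above the 50S proteins, the largest of which is about 30 kDa, so they can't supply its band.

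I also wonder whether washing removes chloramphenicol and lets HflX bind afterwards, hiding inhibition. But the first dilution should still leave tens of micromolar drug, above its low-micromolar dissociation constant. By the second, most free HflX has gone and the sample is cold and dilute, so late binding is unlikely to rebuild a full band.

I would conclude that HflX with GDPNP forms a complex with 50S subunits that survives washing, and that 500 μM chloramphenicol doesn't appreciably prevent it under these conditions. Because 5 μM HflX may be saturating, a modest affinity change could go unseen, and the result doesn't tell me whether the drug stays bound or affects GTP hydrolysis.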